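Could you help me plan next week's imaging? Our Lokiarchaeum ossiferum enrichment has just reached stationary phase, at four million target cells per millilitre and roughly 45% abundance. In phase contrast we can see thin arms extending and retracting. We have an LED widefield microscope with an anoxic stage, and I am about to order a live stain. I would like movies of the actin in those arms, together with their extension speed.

A fluorescent actin movie arises when a probe enters the cell and binds its filaments, so it depends on how that probe suits the organism, and it shows a cell the probe may have altered. Shopping by performance in eukaryotes fails here. FastAct_X and SiR-actin leave Lokiarchaeum very faint, whereas their relative, the original SPY650-FastAct, lights up bodies and moving arms. Order that one.

Your culture is dense enough. Pipette 1 µl of stock into 1 ml, seal a sample in a glass chamber without admitting oxygen, and allow three hours or more. Skip poly-L-lysine, which hampers movement. Take 50 ms exposures at 640 nm every 15 seconds, at about 22 °C under anoxic gas. The bacteria should stay dark, as should archaea given no dye.

For your speed, film a dye-free sample of the same bottle in phase contrast. Stained arms may grow only half as fast, although that estimate is thinly supported. Align frames on the cell body and read distance over time from kymographs in both samples. Publish the dye-free rate, and divide stained by unstained speed to show the probe's effect.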